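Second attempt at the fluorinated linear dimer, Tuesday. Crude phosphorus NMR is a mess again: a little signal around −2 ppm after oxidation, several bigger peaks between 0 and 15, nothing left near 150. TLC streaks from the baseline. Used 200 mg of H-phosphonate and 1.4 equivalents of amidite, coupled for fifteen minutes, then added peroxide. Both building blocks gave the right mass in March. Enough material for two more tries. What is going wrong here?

Most likely the amidite is hydrolysing before it couples, in the flask or in storage. The signal at −2 ppm fits a little product, and those between 0 and 15 fit unreacted H-phosphonate plus hydrolysed or oxidised amidite. Peroxide removes the 150 signal anyway, and the March masses tell me nothing about purity now.

Before spending another try, I'll run phosphorus NMR on both building blocks in dry solvent.

1. If both are clean, I suspect a wet reaction, since a few milligrams of water would be enough. I'll evaporate the H-phosphonate three times from anhydrous acetonitrile, use fresh, dry activator, and stand the amidite solution over 3 Å sieves.

2. If the amidite has under about 90% of its signal near 150 ppm, I'll replace it or repurify it on a short silica column with 1% triethylamine.

3. If the H-phosphonate has lost its large proton coupling (roughly 600 Hz with decoupling off), it needs remaking.

Then I'll test 20 mg in a dry NMR tube, fully dissolved, with two equivalents of amidite and four of activator. If it's a triethylammonium salt that won't dissolve in acetonitrile, I'll first try dichloroacetic acid followed by pyridine, even with no trityl left, and dry it down without washing. Signals near 140 ppm before oxidation mean it has coupled, and I can scale up. If amidite persists at 150, I'll allow longer or switch to ethylthiotetrazole. I'll follow it by LC-MS, because these salts streak on silica regardless.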